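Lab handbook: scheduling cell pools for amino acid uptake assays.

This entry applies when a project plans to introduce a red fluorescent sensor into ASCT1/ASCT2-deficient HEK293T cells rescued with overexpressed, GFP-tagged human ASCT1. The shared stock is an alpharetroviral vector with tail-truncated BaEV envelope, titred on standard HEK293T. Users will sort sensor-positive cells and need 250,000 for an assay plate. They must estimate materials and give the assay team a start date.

The rescued line lacks ASCT2, the receptor that dominates the stock's titre. Its human ASCT1 admits BaEV vectors hundreds of times less efficiently, so a schedule based on nominal MOI will fail.

1. Order the sensor with VSV-G unless the project needs BaEV entry. VSV-G works without ASCT2, and uptake assays usually need only delivery.
2. Otherwise, test BaEV at MOI 0.1, 1 and 3 on rescued, parental and unrescued cells, including mock and VSV-G wells. Count at least 100,000 cells each on day 3, because positives will be rare.
3. Spinoculate at MOI 3 (1,200×g, 23 °C, 2 hours) for a several-fold, partial improvement. Subtract the fraction in identically spun unrescued cells, because background also increases.
4. Try sizing the sort as 250,000 ÷ corrected fraction ÷ recovery. At 0.1% and 50%, that is 500 million cells. Alternatively, expand a small sorted pool and recheck sensor and receptor expression. Neither workaround is proven.
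5. Set a date only when the measured yield fits the stock and sorter availability. If it does not, change envelope.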